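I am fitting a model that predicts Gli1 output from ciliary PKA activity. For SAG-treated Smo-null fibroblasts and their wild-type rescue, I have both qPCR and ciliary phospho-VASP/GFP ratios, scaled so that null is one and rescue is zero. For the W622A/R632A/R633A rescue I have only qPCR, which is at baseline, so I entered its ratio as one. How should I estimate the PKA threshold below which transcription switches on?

Remove that entered value before fitting anything. This mutant can suppress the ciliary reporter while leaving Gli1 off, so its ratio may lie near zero. Your entry could be wrong by roughly the full scale.

Measure the line alongside null, wild-type and A635S cells, using identical SAG treatment and a forskolin dose that gives an intermediate response. Collect RNA in parallel, and check for equal ciliary SMO, because excess protein could conceal a partial defect. A635S, designed to be phosphorylated and released by PKA, is your control for weaker suppression, but do not fix its value at one either.

For each biological replicate, calculate the mean background-corrected ratio R and scale it as (R − R_wildtype)/(R_null − R_wildtype).

If the triple mutant lands near zero, one reporter value corresponds to both Gli1 states, and no single threshold describes all your genotypes. Model the two outputs separately. The cause could be a defect the reporter misses or another step needed for transcription.

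Experience elsewhere is mixed, so let your own measurements supply these values.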